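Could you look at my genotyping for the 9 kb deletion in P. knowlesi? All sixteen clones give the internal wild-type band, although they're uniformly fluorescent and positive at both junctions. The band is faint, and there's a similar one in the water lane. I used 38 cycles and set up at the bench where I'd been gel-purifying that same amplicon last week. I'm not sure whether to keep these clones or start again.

Keep the clones. The band in the water lane points to carryover from last week's gel purification, and 38 cycles will readily amplify a trace of it.

Repeat at a clean bench with fresh reagents, primer dilutions, filter tips and different pipettes, using 28 to 30 cycles. Ideally, use an internal pair outside the old amplicon, so carryover can't amplify. Include water, parental DNA and an unrelated locus to show each sample amplifies. Clean the old bench with 10% bleach.

If the band disappears while the parent stays positive, freeze two or three clones and carry on. If it persists with clean water, re-extract the DNA. Only a band that survives that suggests residual wild type or a retained gene copy, which recloning would distinguish.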